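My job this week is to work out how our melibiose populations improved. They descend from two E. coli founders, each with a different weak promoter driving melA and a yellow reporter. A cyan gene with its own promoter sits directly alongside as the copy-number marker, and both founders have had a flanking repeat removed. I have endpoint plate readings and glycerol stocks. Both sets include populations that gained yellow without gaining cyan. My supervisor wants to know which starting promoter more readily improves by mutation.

I could just compare the yellow-only counts, but that assumes melA cannot multiply without cyan. It can. Cyan does nothing for growth, so a duplication ending between the genes is selected perfectly well. Removing the repeat makes duplications rarer without abolishing them, and if a promoter has few helpful substitutions available, the remaining duplications may win. My worse promoter could then collect false credit. A rise in cyan is informative, but a flat reading cannot certify one melA copy.

First, I'll streak the candidates from both sets and take a bright colony and an ordinary-looking one from each. I must limit growth without selection, or extra copies may vanish before I count them.

Second comes the measurement that matters most, qPCR of melA against a remote single-copy locus. For each sample I'll subtract reference Ct from melA Ct, then subtract the matching founder's value to get ΔΔCt. Provided efficiencies are about 100%, 2^(−ΔΔCt) gives copy number. Replicates of each founder will mark the limits of single copy.

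Third, I'll sequence the promoter from every clone I measured.

Fourth, I'll compare yellow fluorescence under nonselective conditions to avoid distortion from unequal growth. I'll divide the background-corrected fold gain by copy number. If copies are elevated and the quotient is around one, amplification is enough. If it is well above one, I'll suspect a mutation as well.

Fifth, anything with one copy and the original promoter stays unassigned while I look further upstream and for changes acting in trans.

Finally, I'll reconstruct promoter changes in their founder and sequence junctions to establish where amplifications end. Then I can compare the promoters.

I should also plot growth on melibiose against inducible melA expression. An early plateau would let amplification suffice and suppress promoter mutants, while a very low baseline might make doubling useless. What is known here rests on brief evolution at one locus, so I need my own proportions for each founder.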